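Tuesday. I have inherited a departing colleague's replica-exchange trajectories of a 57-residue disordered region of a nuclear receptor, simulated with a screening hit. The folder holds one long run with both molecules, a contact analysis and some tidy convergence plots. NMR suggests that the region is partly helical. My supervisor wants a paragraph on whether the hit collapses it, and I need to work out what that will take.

The natural first move is to split the run by contact and subtract the mean radii of gyration. But that assumes the unbound frames represent the protein alone. They can be around 1 Å too expanded even with convergence plots like these, so I could report a collapse that never happened.

I will therefore queue a ligand-free (apo) run of similar length, copying the force field, box and temperature ladder. Until it finishes, my paragraph says the effect is undetermined.

Using unscaled frames with heavy-atom contacts within 6 Å, I will calculate Rg(bound) − Rg(apo) and combine blocking errors in quadrature. I will also check unbound against apo. If that offset is about as large as the bound–unbound gap, the gap shows no collapse. I cannot assume the offset's size or sign here, and repeats would show whether it lasts.

A flat mean would not finish the job, because compact helical states might still gain. I will map Rg against the helical window count Sα for both ensembles, compare that state's population, and try neighbouring thresholds.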